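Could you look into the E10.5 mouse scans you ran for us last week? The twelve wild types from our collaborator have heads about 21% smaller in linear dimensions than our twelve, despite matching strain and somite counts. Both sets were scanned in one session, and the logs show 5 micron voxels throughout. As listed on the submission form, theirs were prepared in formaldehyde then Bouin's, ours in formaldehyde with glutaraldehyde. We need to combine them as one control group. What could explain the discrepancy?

The fixation difference is much the likeliest explanation. Bouin's can shrink E10.5 heads by about a quarter in linear size, whereas formaldehyde with glutaraldehyde typically takes off under a tenth, which fits your gap. Matching somite counts and a shared scan session leave little room for staging or calibration errors. Ethanol storage or longer staining could have added to it, so ask for their full protocol.

Shrinkage varies between labs, so check yours. The quickest way is to compare any scaled photographs taken before fixation. For a direct test, split a litter or two between the protocols, photograph them fresh, scan them together, and photograph them again. To estimate fresh centroid size, divide by the fraction each protocol retains, provisionally 0.735 for Bouin's.

I wouldn't pool the raw measurements. A 21% linear reduction roughly halves volume, and uneven shrinkage changes shape too, which neither that correction nor Procrustes scaling will remove. Even heads that keep their size can distort if scanned in air.

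- If your experimental embryos all had your fixation, use your twelve as the primary controls and theirs as a sensitivity check. Theirs add little to that comparison once protocol is accounted for.
- If both protocols include experimental embryos, combine them with protocol as a factor, and check for an interaction with genotype.
- If you must pool for shape, remove the mean difference between the control sets, check that their variances are similar, and report results with and without theirs.

If you need more controls for absolute size, ask your collaborator for fresh litters fixed by your protocol, ideally with solutions you supply. Refixing the existing embryos won't restore them.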